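Can a clean, repeatable observation be a product of the observing? Pipettes used to record pairs of rat hippocampal neurons can find far fewer connections than optical methods do. The recordings look excellent, but nucleotides spilling from the approaching tips may already have quietened the synapses.

Similarly, a genetic line used to light up fly neurons can show the same cell type with stunted branches in brain after brain, although other lines show it whole. The labelling system is possibly toxic. In both cases, every specimen meets the tool, so repetition cannot expose its influence.

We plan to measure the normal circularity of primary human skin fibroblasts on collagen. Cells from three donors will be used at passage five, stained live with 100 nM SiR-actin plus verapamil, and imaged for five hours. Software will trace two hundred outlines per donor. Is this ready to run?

Every cell here carries something bound to the framework that sets its shape. When a tool acts on its target, more samples merely sharpen a shifted value. Our staining mixture corresponds to the pipette solution, and our donors to those repeated fly brains. Any blebs it caused would lengthen outlines and should lower circularity in all three.

For fibroblasts this is a suspicion. In HeLa cells, however, SiR-actin can produce blebs and aggregates at 100 nM over six hours, and blebs within an hour if verapamil is present. Start instead with the more weakly binding SiR-XActin at 0.5–1 µM, two hours ahead, without verapamil or washing. Run a seven-hour pilot against solvent-only cells, comparing shapes in transmitted light, and proceed with the lowest useful dose if they match.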